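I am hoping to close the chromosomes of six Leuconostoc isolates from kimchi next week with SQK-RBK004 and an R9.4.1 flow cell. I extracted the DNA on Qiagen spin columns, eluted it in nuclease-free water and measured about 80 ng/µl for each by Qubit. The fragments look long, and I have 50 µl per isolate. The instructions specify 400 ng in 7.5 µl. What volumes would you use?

Use the full amount. Dividing 400 by 80 gives 5 µl of extract, to which you add 2.5 µl of nuclease-free water.

Extract volume becomes a concern when DNA is in Qiagen EZ1 elution buffer, which reportedly inhibits this preparation above 2 µl, possibly because it contains sodium azide. Yours is in water, so that restriction does not apply and the extract could occupy all 7.5 µl if necessary. You have no reason to reduce the input or add a cleanup beforehand. Continue with barcoding as the protocol describes.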